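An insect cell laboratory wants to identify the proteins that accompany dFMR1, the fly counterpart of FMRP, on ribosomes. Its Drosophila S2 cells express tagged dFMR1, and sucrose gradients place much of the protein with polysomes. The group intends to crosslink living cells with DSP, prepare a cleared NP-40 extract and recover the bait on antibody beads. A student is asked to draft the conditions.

**1. The customary choice is 0.5–2 mM DSP. Why might that lose the bait?**

Ribosome-associated proteins can become tied into networks that are discarded after the clearing spin. For an FMRP fragment, solubility can require just 1–10 µM, which a short twofold series from the customary dose never reaches.

**2. What should the student try?**

She should center her pilot on 10 µM, testing 0, 0.5, 1, 5, 10, 25, 50 and 100 µM at fixed cell density and volume. Washed cells receive DSP in PBS for 30 minutes at room temperature, followed by 20 mM Tris, pH 7.5, for 15 minutes. After lysis and spinning, she probes equal cell equivalents of both fractions on reducing blots for dFMR1 and a known partner. She takes the last dose before either pellet-to-soluble ratio clearly exceeds its untreated value.

**3. What remains uncertain?**

The range is untested in fly cells, and solubility alone does not demonstrate crosslinking. She should seek larger species on a non-reducing gel and compare partner recovery against an untreated pulldown.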